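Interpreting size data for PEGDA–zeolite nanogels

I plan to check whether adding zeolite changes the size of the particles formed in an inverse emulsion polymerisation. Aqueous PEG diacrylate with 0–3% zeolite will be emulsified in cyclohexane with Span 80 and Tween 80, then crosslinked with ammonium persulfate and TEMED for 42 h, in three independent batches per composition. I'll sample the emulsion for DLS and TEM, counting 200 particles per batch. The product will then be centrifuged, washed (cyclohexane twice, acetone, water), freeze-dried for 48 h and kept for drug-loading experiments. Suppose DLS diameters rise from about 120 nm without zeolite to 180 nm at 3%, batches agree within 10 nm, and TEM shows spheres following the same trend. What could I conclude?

My first thought is what the workup does to a soft gel. Cyclohexane strips stabilising surfactant, acetone dehydrates the network, centrifugation presses particles together, water swells them, and freeze-drying can aggregate them. Those changes could be large, but they all come after sampling, so they cannot produce this trend.

Next I wonder whether the zeolite is itself being measured. Crystals scatter strongly, and a few large ones could raise a DLS average by 60 nm. Span and Tween can also form water-swollen micelles, though these should be much smaller. Neither readily explains counted spheres growing in TEM too. Drying on the grid may shrink or flatten gels, but would have to do so very differently across compositions, and happen to mimic DLS.

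Then I consider the chemistry. Zeolite can adsorb surfactant or TEMED, exchange ions with ammonium persulfate, and raise the pH, altering PEGDA curing or hydrolysing some esters. These are routes by which adding zeolite could change size, so they limit my explanation without undermining the observation. The cyclohexane is common to every batch and barely swells PEG.

I would conclude that zeolite increases the diameter of the particles formed under these conditions, from about 120 to 180 nm at 3%, or roughly 50%, well beyond the 10 nm batch spread. I would report these as sizes in the emulsion, without claiming that they prove encapsulation. For the drug-loading work, I would separately size the dried product after redispersing it in the loading medium.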